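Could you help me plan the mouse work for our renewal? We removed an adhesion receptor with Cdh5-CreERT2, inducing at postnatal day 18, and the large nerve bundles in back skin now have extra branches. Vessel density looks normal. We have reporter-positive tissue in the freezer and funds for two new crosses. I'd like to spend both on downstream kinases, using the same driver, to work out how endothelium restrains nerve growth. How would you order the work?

Those large bundles are almost always wrapped in VE-cadherin-positive perineurium, which your driver also recombines. Receptor loss in that sheath can alter branching, so both kinase crosses would inherit an unresolved question about cell type.

Start with the frozen tissue. Look through individual confocal planes for reporter-positive, CD31-negative sleeves surrounding neurofilament. Next, sort fresh control and mutant skin by reporter, and measure your receptor in cells expressing Krt19 and Slc2a1 without Pecam1.

If they express it and lose it, redirect your two crosses. Pair the floxed receptor with an endothelial driver you have confirmed spares perineurium, and separately with Krt19-CreERT. The first must reproduce the branching to support your vascular aim. For the second, count branch points per labeled nerve structure, blinded, against reporter-bearing controls at the same hair cycle stage. Check the follicles too, as they recombine. Labeling is sparse, so finding nothing won't exclude the sheath.

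The functional precedent is slim, so promise neither outcome. Frame the renewal around Cdh5-expressing cells, and let these crosses decide where to delete the kinases.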